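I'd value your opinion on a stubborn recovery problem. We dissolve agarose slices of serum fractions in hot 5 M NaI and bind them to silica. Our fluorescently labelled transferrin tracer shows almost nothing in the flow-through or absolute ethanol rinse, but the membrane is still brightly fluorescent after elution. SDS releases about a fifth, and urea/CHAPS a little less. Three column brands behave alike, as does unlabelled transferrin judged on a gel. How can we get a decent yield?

Add fresh β-mercaptoethanol or DTT to about 1% to the NaI before you heat the slices. Your transferrin is binding well but staying put, and three brands plus the unlabelled control make a column or dye fault unlikely.

The likeliest causes, in order, are:

- Oxidation in hot iodide crosslinks the protein into aggregates that won't elute. The mechanism isn't certain, but reductant needs to be present during heating, as adding it only to the eluent is insufficient. Use fresh, colourless NaI and heat only until the gel dissolves.
- Ethanol precipitates residual agarose, trapping protein. Keep agarose at about 0.6% or less and add a warm NaI wash first. Stay with absolute ethanol, since 70% washes protein off, and elute before the membrane dries.
- Unfolded protein sticks tightly to the silica itself.

To distinguish these, run tracer with and without reductant, each with and without agarose. Elute with 0.1% SDS in 20 mM Tris at pH 8, then strip twice with 2% SDS, 50 mM DTT and 100 mM Tris at pH 8.8, for 10 minutes at 70 °C. Improvement with reductant or without agarose identifies the culprit, while a membrane that stays bright throughout points to the silica itself.

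If yield stays poor, or you need disulfides intact, I'd electroelute unfixed slices in dialysis tubing (10 kDa cutoff) in Tris-glycine at about 100 V for an hour, kept cold. Reverse the current for 30 seconds to free protein from the tubing, then concentrate by ultrafiltration.

Alternatively, freeze and crush the slices, spin through a 0.45 µm cellulose acetate filter, and re-extract once with buffer. If you only need SDS-PAGE, melt them in sample buffer and load warm.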